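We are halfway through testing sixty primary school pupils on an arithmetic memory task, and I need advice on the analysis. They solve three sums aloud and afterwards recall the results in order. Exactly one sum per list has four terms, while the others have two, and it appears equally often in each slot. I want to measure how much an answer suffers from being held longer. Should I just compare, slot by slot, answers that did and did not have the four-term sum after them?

Multi-step sums leave children with poorer recall of their own answers, despite adding nothing to those answers' holding time. All your four-term answers fall in the briefer-delay group, dragging it down and disguising forgetting even within a slot.

Compare delays using only two-term answers in the same slot. Estimate both effects with logit(correct) = child intercept + categorical slot + b × own sum long + d × long sum follows, where d measures forgetting. For the remaining pupils, choose each sum's length independently, allowing zero to three long sums, so that preceding lengths can be separated too.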